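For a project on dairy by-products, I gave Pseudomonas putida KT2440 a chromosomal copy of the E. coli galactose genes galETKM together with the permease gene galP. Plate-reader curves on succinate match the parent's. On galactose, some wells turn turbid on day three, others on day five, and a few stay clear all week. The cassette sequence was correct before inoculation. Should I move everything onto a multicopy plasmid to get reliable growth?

First find out whether something is already too active. Even one copy can be harmful, and erratic takeoff suggests that your growing wells contain mutants.

Purify colonies from independent late cultures, confirm that they start quickly on galactose, and resequence their cassettes. Drop a gene that repeatedly carries frameshifts or stops. Where you find substitutions, use a deletion to test whether its function remains necessary. Then recreate the change in your original strain, accepting it only if lag and growth rate both match the isolates. Evidence from different labs is mixed, making that check essential for galactose.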